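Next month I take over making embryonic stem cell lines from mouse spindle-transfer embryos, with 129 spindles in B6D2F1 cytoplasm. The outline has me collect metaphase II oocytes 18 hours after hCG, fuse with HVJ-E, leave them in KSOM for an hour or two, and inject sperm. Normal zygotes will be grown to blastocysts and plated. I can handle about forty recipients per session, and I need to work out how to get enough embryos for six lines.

Every line needs a normal zygote, and the outline's order puts those at risk. During recovery from fusion, some oocytes move into anaphase before being injected. Transferring first costs roughly one normal zygote for every five surviving oocytes, whereas injecting first gives nearly the ICSI-only rate.

My alternative is to inject each intact recipient, move it directly to 2.5 µM cytochalasin B for 5–10 minutes, and take out its spindle. I'll expose half of a freshly aspirated donor karyoplast to HVJ-E for 40–60 seconds, tuck it under the zona, and keep it pressed to the membrane for 3–5 minutes. After fusion, I'll rinse well in mHTF and culture in KSOM.

Experience with the two orders is mixed across labs, so my first few sessions will include both, plus ICSI alone, all from one age-matched pool. I'll track deaths separately and count a survivor as normally fertilized only if it has two pronuclei and a second polar body. If injection first holds a steady lead, I'll make the remaining embryos for the six lines that way.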